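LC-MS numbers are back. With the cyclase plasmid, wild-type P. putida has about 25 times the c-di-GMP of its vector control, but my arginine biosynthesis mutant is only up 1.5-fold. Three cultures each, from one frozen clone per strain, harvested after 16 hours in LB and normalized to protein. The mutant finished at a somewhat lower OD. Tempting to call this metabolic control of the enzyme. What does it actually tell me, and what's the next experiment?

It tells you that this clone accumulates much less c-di-GMP in response to the plasmid at 16 hours. Metabolic control is possible, but three cultures of one clone don't yet tie the effect to the mutation, and pool size reflects both synthesis and breakdown. Check the absolute values too, since a high baseline in the mutant would shrink its fold change.

I'd consider these explanations, in order:

- The clone may make less functional cyclase. High c-di-GMP is costly and selects for broken plasmids and suppressors. Electroporation can also rearrange pBBR1 plasmids carrying the cyclase gene rup4959, though other constructs may be fine. Sequence the clone's whole plasmid and remake the strains, by triparental mating if the plasmid is mobilizable.
- The strains may be in different physiological states. The lower OD could mean that the mutant runs short of arginine even in LB, so compare them during growth.
- Arginine may really affect c-di-GMP turnover. It can raise c-di-GMP in P. putida, though it could act through native enzymes rather than your cyclase.

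Next, streak about 50 fresh clones per strain and check wrinkling at 48 hours, since a few mutants split into distinct types. Take three of each type per strain and plasmid, and grow them in LB with and without 5 mM L-arginine. Harvest at an OD600 of about 0.5 and at 16 hours, saving a parallel pellet for a western blot if you have a tag or antibody. RT-qPCR is a weaker substitute. Collect clumps and wall growth too, because leaving them behind loses the cells richest in c-di-GMP.

If fresh clones all behave like wild type, the original clone was the problem. If the defect persists with less cyclase protein, look at expression, stability or copy number. A defect only at 16 hours suggests starvation or growth phase. Normal protein with low c-di-GMP, rescued by arginine, would support a metabolic effect on turnover.

In that case, complement the mutation and test an unrelated auxotroph for specificity. Claiming direct control of the enzyme would take an activity assay with purified protein.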